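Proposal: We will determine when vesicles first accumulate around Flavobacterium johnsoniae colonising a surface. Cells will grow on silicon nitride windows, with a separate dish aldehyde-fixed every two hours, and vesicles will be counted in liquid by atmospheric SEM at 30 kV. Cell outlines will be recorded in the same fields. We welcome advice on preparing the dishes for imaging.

Review: Gliding during the scan is no concern, since the cells will be fixed. My attention goes to recording very unequal objects in one image. A preparation judged on the prominent ones can leave the slight ones indistinguishable from background. DNA-binding surveys suffer from this when an inducer dose adequate for one bacterial strain leaves real sites undetected in another.

The tempting choice here, positively charged Nanogold with enhancement, displays cells well but vesicles poorly, probably because they acquire too little metal. You could date their appearance too late or miss it altogether.

Please specify gold followed by a modified NCMIR membrane counterstain. This comprises 2% osmium tetroxide with 1.5% ferricyanide (20 minutes), 1% thiocarbohydrazide (20 minutes), 2% osmium (30 minutes), 2% uranyl acetate (overnight, 4 °C) and 0.4% lead citrate (two minutes), with intervening washes, in a fume hood. Include purified vesicles to establish visibility before calling any early dish empty.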